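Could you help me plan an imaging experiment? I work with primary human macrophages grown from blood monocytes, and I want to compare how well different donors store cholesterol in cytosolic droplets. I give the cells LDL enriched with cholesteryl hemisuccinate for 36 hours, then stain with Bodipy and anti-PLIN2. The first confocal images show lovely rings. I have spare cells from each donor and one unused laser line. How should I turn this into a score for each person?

A PLIN2 ring shows that the protein is near lipid, but it does not reveal which membrane encloses that lipid. In RAW264.7 cells given your cargo, such rings can surround deposits that appear to be endolysosomal. Scoring rings could therefore make a donor who traps lipid look good at storing it in droplets.

Use your spare laser for LAMP-2. For each donor, include acetylated LDL for true droplets and native LDL for baseline, keep serum present, and track viability because the hemiester is toxic.

Draw profiles through the ringed deposits in single optical sections, choosing a LAMP-2 threshold that leaves the acetylated LDL droplets negative. A Bodipy core between two LAMP-2 peaks is an endolysosome even when PLIN2 surrounds it. Score each cell as the volume with PLIN2 and no LAMP-2 ring, divided by all Bodipy volume, and then summarize by donor. Keep double-positive and unresolved deposits in their own columns.

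The evidence comes from one mouse line, and results elsewhere are mixed. Check whether it carries over by examining your first donor's cells with electron microscopy, looking for an enclosing bilayer.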